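Capsid staining is meant to show how much of HIV-1's protein shell remains inside a cell's nucleus. However, the host protein CPSF6 wraps the shell and excludes antibodies, imitating capsid loss. Bright particles in the cytoplasm give no warning, since they need no uncovering.

Blots of intact membrane channels are meant to show assembly. Yet an antiserum can miss a mutant's complete channel although working channels form, possibly because its binding sites are buried. Both methods invite us to mistake undetected for absent.

**Study problem**

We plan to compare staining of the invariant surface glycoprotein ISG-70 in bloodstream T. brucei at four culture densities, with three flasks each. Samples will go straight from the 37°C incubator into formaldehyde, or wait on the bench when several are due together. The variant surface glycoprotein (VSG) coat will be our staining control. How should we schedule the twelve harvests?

Abundance is being read from binding beneath a covering layer, in samples handled unequally. Wherever access varies, the best-covered sample seems to hold the least.

| Role | Capsid | Channel | Trypanosome |
|---|---|---|---|
| Target | Nuclear shell | Full complex | ISG-70 |
| Cover | CPSF6 | Possibly adjacent subunits | Probably cross-linked VSG |
| False comfort | Cytoplasmic signal | Smaller band detected | Bright VSG |
| Wrong verdict | Shell lost | Assembly failed | Expression low |

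The parallels cannot tell you that temperature governs access here. ISG-70 staining disappears after fixation at 37°C, and Triton cannot recover it. Samples that cool while waiting might stain differently, creating a false density effect.

Build the schedule around chilling every sample before it meets fixative. Cool the centrifuge beforehand, and stagger harvests so that none waits. Immediately add five volumes of ice-cold PBS with 10 mM glucose and 40 mM sucrose, spin at 4°C and wash cold. Give every sample 10 minutes in 3% formaldehyde at 0°C.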